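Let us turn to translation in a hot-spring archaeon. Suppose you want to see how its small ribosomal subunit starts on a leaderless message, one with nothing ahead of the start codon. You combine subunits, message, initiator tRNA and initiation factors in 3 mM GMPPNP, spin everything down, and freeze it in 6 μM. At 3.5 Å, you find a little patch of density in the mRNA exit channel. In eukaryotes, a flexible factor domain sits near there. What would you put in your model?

The domain is tempting because it suggests an evolutionary story. But think about what this particle has been through. With no leader, its exit channel lay open, full of places to stack a base and bind phosphates, and you supplied millimolar nucleotide. Some could still be there.

You may object that you diluted it 500-fold. The real concentration is the buffer value plus the carryover fraction times the starting value. Just one percent carryover takes you from 6 to 36 μM.

So hold the patch up against a nucleotide in your map. If it is as big as a domain or runs into a chain, begin with protein or RNA, and ask whether archaea even have that domain. If it is nucleotide-sized and stands alone, begin with GMPPNP. Check its stacking and phosphate contacts, then try other solutes, refining with one half-map and testing with the other.

The evidence for this behavior is slender, so swap the reagent and look again. If the fit stands, say “consistent with GMPPNP, probably from assembly at 3 mM,” and attach no biology to it. If you cannot tell, leave it blank.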